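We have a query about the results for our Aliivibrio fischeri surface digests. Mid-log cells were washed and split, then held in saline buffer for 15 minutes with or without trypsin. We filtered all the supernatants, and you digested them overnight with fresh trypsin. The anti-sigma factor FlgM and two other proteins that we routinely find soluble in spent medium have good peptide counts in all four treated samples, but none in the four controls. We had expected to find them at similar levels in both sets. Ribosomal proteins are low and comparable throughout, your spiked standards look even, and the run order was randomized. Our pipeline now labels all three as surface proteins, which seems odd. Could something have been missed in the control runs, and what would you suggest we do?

Probably nothing was missed in the runs. Washed cells held briefly in buffer can yield almost no detectable FlgM unless trypsin is present, even with overnight digestion afterwards. Please label all three as secreted, with protease-dependent recovery, since this pattern does not establish surface location.

The cause is uncertain. Trypsin may increase export by damaging flagella, free cell-bound protein, or produce peptides that pass the filter better than intact protein. Our standards would reveal none of these. If the cause matters:

1. We can check the control raw data for weak signals at the expected masses and retention times.
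2. Split a fresh, centrifuged control supernatant, digesting half before filtration and half afterwards. Recovery only in the first half indicates filter loss, and that order should become your control, using low-binding tubes and filters.
3. If both halves are blank, test a salt wash of the cells for bound protein, and use inactivated trypsin to see whether cleavage is required. Trypsin could also be releasing material from the flagellar sheath, so look for accompanying flagellins.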